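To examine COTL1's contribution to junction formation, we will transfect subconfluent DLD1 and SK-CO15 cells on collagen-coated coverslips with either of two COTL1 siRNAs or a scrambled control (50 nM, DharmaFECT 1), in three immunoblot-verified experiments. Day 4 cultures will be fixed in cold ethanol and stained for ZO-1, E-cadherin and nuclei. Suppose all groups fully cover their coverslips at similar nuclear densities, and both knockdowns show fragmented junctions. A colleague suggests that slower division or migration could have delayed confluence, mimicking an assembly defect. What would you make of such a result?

I picture a cell just after transfection. It still has its COTL1, which declines over roughly one to two days, so at first it divides and spreads much as a control does. These lines grow as islands, so it is already touching neighbours and building junctions, a process that takes hours and doesn't wait for the whole coverslip to fill.

Could its contacts simply be too young on day 4? For that to explain widespread fragmentation, most would have to have formed shortly before fixation. Substantially slower division should leave fewer, larger cells, and slower migration should leave gaps or immature seams where islands have just met. Full coverage at similar nuclear density argues against both. Controls could have plateaued while knockdowns caught up, but a modest lag would still leave older, intact junctions within the islands.

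I also wonder about the cell's final minutes in cold ethanol, but controls undergo the same rapid fixation, which suits both markers.

I would read the result as evidence that COTL1 supports normal tight and adherens junction organisation in both lines, with delayed confluence an unlikely explanation. To distinguish junctions that assemble poorly from those that form and then deteriorate, I would follow with a calcium-switch time course.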